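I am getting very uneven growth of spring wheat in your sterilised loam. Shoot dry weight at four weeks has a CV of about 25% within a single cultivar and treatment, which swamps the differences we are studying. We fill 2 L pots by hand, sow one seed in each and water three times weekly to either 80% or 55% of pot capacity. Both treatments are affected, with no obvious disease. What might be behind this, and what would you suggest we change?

The likeliest cause is uneven packing from filling by hand. Differences in density change root resistance, aeration and water storage, and a shared target weight then leaves pots at different moisture levels. Mix all the loam together while slightly moist, pass it through a 5 to 10 mm sieve, and weigh the same amount into each tared pot. Settle it in three layers to a fixed height, aiming for about 1.2 g/cm³ on a dry basis, then redetermine pot capacity.

Next comes establishment, since with one seed per pot, every small seed or late seedling ends up in your data. Use a narrow seed weight range, sow three at a uniform 3 cm, and thin to one that emerged on the same day across pots. Start the treatments after thinning.

Watering three times weekly also allows large swings in a 2 L pot, so water gently to weight daily for the last fortnight. Arrange pots in randomised blocks with guard pots around the edge to allow for light and airflow gradients. Finally, heat sterilisation can release ammonium and manganese unevenly. Thorough mixing and two to three weeks of moist, aerated storage usually help, and a uniform basal feed evens out nutrient supply.

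To tell these apart, compare your five largest and five smallest plants within one treatment. Differences in dry soil mass per filled volume point to packing, clustering on the bench points to position, and late emergence, if you recorded it, points to establishment. If small plants trace to particular bags, or show speckled leaves or scorched root tips, have the loam tested for pH, EC, ammonium and manganese, and keep the batch numbers.

Try the changes on about 20 pots first, alongside 20 prepared as usual. A CV of 10 to 15% is a reasonable target. If it stays high, compare another batch of loam, add replicates and use leaf length before treatment as a covariate.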